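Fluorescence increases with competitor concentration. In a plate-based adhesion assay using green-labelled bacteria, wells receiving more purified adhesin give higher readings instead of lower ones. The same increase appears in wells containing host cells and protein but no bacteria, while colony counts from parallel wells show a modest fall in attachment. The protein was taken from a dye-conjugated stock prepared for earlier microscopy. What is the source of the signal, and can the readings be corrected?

The extra signal almost certainly comes from the dye on your adhesin, which is being read in the bacterial green channel. Labelled protein stays on the cells or plastic after washing, so fluorescence rises with dose even without bacteria. That masks the modest inhibition your colony counts show.

You can correct the readings approximately if the bacteria-free wells cover the same concentrations, with the same washes and gain, and the detector wasn't saturated. At each concentration, subtract the mean of the cells-plus-protein wells from the matching wells with bacteria. Then divide by the no-competitor signal after subtracting its own cells-only blank, carrying through the errors from both sets of wells.

This assumes that the same amount of protein remains with and without bacteria, which may fail if they compete for sites or the adhesin binds the bacteria. A modest effect can also disappear in the noise of a large background. If the corrected curve follows the colony counts, use it as supporting evidence. If it doesn't, or the background rivals the bacterial signal, report the counts alone.

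For the next run, use unlabelled adhesin, which also removes the possibility that conjugation has altered its binding. Keep the protein blanks at every dose, add matched buffer and an unrelated protein as controls, and run triplicates on three days with some parallel colony counts. Desalting the present stock won't solve the problem, because it removes only free dye.

If that stock is all you have, use colony counts as the readout or label the bacteria with a far-red dye, first checking that the highest protein dose gives no signal in that channel. Also check whether the stock contains sodium azide, as microscopy conjugates often do. It could lower attachment or counts by itself, so if it is present, exchange the protein into assay buffer and confirm that the fall persists.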